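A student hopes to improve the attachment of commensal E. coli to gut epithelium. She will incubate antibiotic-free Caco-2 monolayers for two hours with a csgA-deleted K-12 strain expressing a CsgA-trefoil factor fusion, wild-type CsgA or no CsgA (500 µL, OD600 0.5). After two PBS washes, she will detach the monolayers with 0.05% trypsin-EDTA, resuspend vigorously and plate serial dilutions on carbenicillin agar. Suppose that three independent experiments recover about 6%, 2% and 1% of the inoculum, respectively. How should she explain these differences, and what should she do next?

It helps to turn the percentages into cells. Her inoculum is roughly 2 × 10⁸ bacteria, so she recovers about 12, 4 and 2 million. Assuming a 24-well plate with roughly 400,000 Caco-2 cells per well, that is about 30, 10 and 5 bacteria per cell. Even the highest count would cover only around a tenth of the surface, so neither space nor bacteria are running out.

Could growth or carryover produce the differences? Two hours allows perhaps one or two doublings at this density, which may inflate all the percentages. However, the fusion strain would need about 1.6 extra doublings over wild-type CsgA to explain a threefold gap, which is unlikely for closely matched strains. Two washes each leaving 5% of the liquid would carry over roughly 0.25% of the suspension, enough to contribute to the 1% background but far short of 6%.

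Aggregation also deserves thought, because curli can form clumps that settle faster than single cells. Wild-type CsgA is the right comparator for this, and the fusion would have to clump considerably more to account for its advantage. Clumps surviving trypsin and resuspension would each yield one colony, tending to understate attachment. Nothing given suggests that aggregation dominates, and it is easy to check by microscopy.

She should conclude that curli modestly improve attachment, about twofold, and that adding the trefoil factor improves it a further threefold, most plausibly through binding to cell-surface glycoproteins. The counts do not yet identify the binding partner. Next she should image washed monolayers alongside cell-free wells, compare curli production between strains, and test specificity with soluble trefoil factor or a binding-defective fusion. Since Caco-2 cells make little mucus, she should then try mucus-producing cells such as HT29-MTX, or gut explants.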